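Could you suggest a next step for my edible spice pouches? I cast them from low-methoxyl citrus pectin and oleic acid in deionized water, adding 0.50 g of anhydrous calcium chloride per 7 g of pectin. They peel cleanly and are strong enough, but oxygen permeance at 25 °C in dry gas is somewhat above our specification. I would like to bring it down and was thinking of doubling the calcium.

Adding more chloride is the usual move, but it can crack films, and this salt drives the pH to around 3.5, where half of pectin's carboxyl groups are uncharged. Keep your calcium dose and supply it as 0.84 g of anhydrous calcium propionate instead. The pH should rise to roughly 4.8, and oxygen permeance should fall, probably because more carboxylates can crosslink. Experience differs among labs, so run replicate films of both recipes at your pouches' working humidity, comparing permeance times thickness before you commit.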